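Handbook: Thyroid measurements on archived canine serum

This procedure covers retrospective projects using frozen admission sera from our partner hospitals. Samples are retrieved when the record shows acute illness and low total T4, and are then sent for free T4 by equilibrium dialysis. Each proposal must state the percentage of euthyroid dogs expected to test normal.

1. Request the receiving laboratory's figures for sick euthyroid dogs with low total T4. Figures covering all sick dogs overstate normal results in this subgroup.
2. Lacking those, state roughly 40% to over 95%. Evidence is limited, and laboratories disagree for unexplained reasons.
3. Check locally by piloting archived sera with one laboratory, one kit and one thaw, because measurement conditions can change the percentage greatly.
4. Assign thyroid status from retests after recovery, two to four weeks after discharge, because low free T4 during illness cannot establish hypothyroidism.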